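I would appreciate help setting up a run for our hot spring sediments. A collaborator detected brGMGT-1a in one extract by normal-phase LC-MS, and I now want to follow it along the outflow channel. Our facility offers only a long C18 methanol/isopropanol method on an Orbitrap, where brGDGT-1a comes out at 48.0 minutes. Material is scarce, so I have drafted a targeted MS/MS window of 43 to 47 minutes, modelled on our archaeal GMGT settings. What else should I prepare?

Move that window before you inject anything. Your likeliest positions are about 48.4 and 48.7 minutes, since brGMGT-1a tends to follow brGDGT-1a closely as a double peak. The head start shown by archaeal GMGTs cannot be assumed for branched lipids, and your draft would probably stop collecting spectra too soon.

Start with the extract your collaborator characterised. Target m/z 1019.994 from about 47 to 50 minutes, keeping full scans throughout so that you can follow up candidates elsewhere. Plot it against m/z 1022.010 at 3 ppm and examine the latter's tail closely.

Check fragmentation under each maximum. Ready loss of an entire alkyl chain points to the unbridged isomer brGDGT-1b, whereas a bridge suppresses that loss.

Next, compare your distribution with the normal-phase result. My predicted times rest on a single method and marine samples, so let your confirmed times set the final window.

For the channel profile, add both verified peaks, including their H⁺, NH₄⁺ and Na⁺ adducts, and divide by an internal standard's area.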